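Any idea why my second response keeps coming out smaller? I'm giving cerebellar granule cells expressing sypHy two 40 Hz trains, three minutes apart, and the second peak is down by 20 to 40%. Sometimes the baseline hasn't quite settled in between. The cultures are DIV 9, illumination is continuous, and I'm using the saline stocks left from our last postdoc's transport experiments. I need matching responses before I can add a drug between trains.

My best bet is incomplete recovery between trains, and I'd check that inherited saline first. Transport stocks may have chloride or sodium replaced, or lack glucose. Low chloride can slow reacidification and missing glucose impairs recycling, so either could leave the baseline raised. Make fresh HEPES Tyrode's with normal chloride, 2 mM calcium and 10 mM glucose, at pH 7.4. Even in good saline, three minutes can be short, so allow five to ten and limit trains to 200 to 400 pulses.

Next comes bleaching or light damage. Shutter between trains and acquire at 0.5 to 1 Hz. If an unstimulated movie under your current illumination fades by a similar percentage, light is probably the main cause.

DIV 9 is a normal age for these experiments, but if you grow the cells in 25 mM potassium, give them ten minutes in imaging saline to repolarise first.

To separate the causes, run fresh saline with your present settings, then add shuttering, then the longer gap, using a new coverslip each time. Measure each peak from its own preceding baseline, but divide both by the same initial fluorescence, since a raised denominator shrinks the second response artificially.

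If a small, consistent drop remains, go ahead and compare the ratio of second to first peaks between drug and interleaved vehicle controls.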